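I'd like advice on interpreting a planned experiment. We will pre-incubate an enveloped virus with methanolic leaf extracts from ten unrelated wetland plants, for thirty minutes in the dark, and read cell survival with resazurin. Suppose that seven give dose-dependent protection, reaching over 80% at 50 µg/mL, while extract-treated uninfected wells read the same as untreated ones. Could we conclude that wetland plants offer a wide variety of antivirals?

One would normally ask whether the extracts inflate the dye signal, but your uninfected wells would answer that. What catches my attention is that similarly prepared samples are being counted as independent discoveries. Many positives can have a single source when the preparation brings the same highly active substance into each, and that substance will give tidy dose responses too.

However unrelated your plants are, all have chlorophyll, and their extracts will probably carry its derivative pheophorbide A. You could claim seven active extracts, but in claiming variety you might be counting one compound seven times.

Mere traces of it can produce all the protection a leaf extract shows, including after dark incubation. Whether they do in your hands needs checking, as other groups' results are inconsistent. Assay the pure pigment across its active range in three independent runs under identical conditions, and quantify it in each extract by HPLC at 650 nm against a standard. Then plot each extract's protection against the pigment concentration it delivers, over the pure compound's curve. Dilute any that fall where the curve has plateaued. Report unexplained activity only for extracts lying significantly above the curve, and fractionate those first.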